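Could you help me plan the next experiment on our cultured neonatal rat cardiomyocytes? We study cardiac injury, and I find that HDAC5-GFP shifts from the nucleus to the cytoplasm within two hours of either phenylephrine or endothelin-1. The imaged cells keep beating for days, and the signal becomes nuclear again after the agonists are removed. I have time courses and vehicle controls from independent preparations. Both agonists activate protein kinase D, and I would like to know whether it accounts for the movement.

A rushed write-up would name protein kinase D merely because both agonists activate it. It is a good candidate, but you still need to show dependence.

With lethal treatments there would be an earlier question, since dying cells can release nuclear proteins nonspecifically and each treatment would need a related nuclear protein imaged alongside. Your cells keep beating and reimport HDAC5, so that concern does not apply. Go straight to the usual pathway tests.

Measure background-subtracted cytoplasmic and nuclear intensities, and express the cytoplasmic signal as a fraction of their sum. Compare each agonist with vehicle, treating preparations as replicates. Repeat with a protein kinase D inhibitor, including inhibitor alone, and confirm by knockdown because kinase inhibitors have other targets. Check HDAC5 phosphorylation, test a mutant lacking the regulatory phosphorylation sites, and verify the shift with endogenous protein.

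If these interventions suppress both responses, report that both agonists drive HDAC5 export through protein kinase D. If either response persists, examine CaMKII as an additional route.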